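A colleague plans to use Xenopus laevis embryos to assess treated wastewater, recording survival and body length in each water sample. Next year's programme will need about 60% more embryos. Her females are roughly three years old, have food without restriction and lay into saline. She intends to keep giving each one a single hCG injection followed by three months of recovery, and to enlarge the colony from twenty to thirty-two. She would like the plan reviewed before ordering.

The purchase may be avoidable. Her calculation overlooks that a rested female can lay a second clutch of similar size after one week. Subject to ethical approval, she should give 500 U hCG, repeat it seven days later and then allow the usual recovery. Egg output nearly doubles, with one added procedure and a higher corticosterone peak that does not persist.

Embryo output will rise less, because second clutches cleave at roughly two-thirds of the initial proportion. It is unclear how much of that, if any, comes from re-induction. She should run several repeat and rested females together over a few sessions, using common sperm and separate dishes, and compare egg counts and cleavage. If cleavage is low, she should inseminate half as many eggs again.

Will that guarantee enough usable embryos? It will not. The margin has yet to be validated, and her assay depends on development beyond cleavage, where the effects are unknown. She should postpone the order, raise both groups in clean water and adopt two inductions if numbers, survival and growth are adequate.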